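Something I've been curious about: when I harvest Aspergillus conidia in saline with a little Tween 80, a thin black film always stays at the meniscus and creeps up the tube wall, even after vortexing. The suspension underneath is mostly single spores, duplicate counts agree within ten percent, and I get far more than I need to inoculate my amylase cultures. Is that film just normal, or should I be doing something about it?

That film is normal, and you don't need to do anything about it. Aspergillus conidia have a water-repellent coat, so some stay trapped at the air surface even with Tween, and they ride up the wall in the thin layer of liquid left by vortexing. Mostly single spores, counts within ten percent and plenty to spare all mean that your harvest is working well.

Just pipette from below the surface and avoid touching the film, since a raft of spores on the tip would add to your inoculum uncounted. If it gets in the way, move the suspension to a clean tube before counting, and mix it again just before inoculating because the spores settle.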